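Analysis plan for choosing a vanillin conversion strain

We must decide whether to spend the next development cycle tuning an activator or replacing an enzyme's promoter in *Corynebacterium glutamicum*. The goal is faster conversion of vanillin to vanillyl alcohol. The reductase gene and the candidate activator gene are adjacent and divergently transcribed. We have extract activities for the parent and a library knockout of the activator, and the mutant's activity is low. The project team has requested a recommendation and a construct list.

The usual approach would treat the drop in activity as dependence and recommend tuning the activator. However, library deletions follow the gene boundaries assumed at construction, and this one could also remove the reductase's promoter or first codons. Dependence would then look complete even if it were zero, and we could spend the cycle on an irrelevant regulator. The recommendation will therefore wait for a deletion map.

1. We will locate the construction primers' homology arms in the parent genome and treat everything between them as replaced. If records are missing, we will sequence both cassette junctions.

2. We will inspect both strands of the current annotation for affected coding sequences, ribosome binding sites, promoters and regulator binding sites.

3. If the reductase gene or its control region is damaged, we will label the existing data as a combined disruption and exclude them from the decision. Neither more replicates nor cassette removal would repair the defect.

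4. In that event, our first constructs will be narrower activator deletions that spare the intergenic region, with sequenced junctions. If control boundaries are unclear, one will begin just after the start codon and another farther inside. Disagreement would point to a local effect or residual activator function.

5. We will assay verified strains alongside the parent, a reductase knockout, knockouts of co-regulated genes and an unrelated knockout bearing the same cassette.

6. We will estimate dependence as (parent − clean activator knockout) / (parent − reductase knockout). If other reductases contribute unequally, an activator and reductase double mutant will supply the activator knockout's own background.

7. We will test rescue with a plasmid carrying only the activator, which should restore activity only where the reductase gene remains functional. This check and the formula rest on general genetic reasoning.

Substantial dependence in a clean, rescuable deletion will justify testing activator expression constructs. Little dependence will favor promoter replacement. The original strain may have pointed in the right direction, but we cannot predict the size of any bias without these measurements.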